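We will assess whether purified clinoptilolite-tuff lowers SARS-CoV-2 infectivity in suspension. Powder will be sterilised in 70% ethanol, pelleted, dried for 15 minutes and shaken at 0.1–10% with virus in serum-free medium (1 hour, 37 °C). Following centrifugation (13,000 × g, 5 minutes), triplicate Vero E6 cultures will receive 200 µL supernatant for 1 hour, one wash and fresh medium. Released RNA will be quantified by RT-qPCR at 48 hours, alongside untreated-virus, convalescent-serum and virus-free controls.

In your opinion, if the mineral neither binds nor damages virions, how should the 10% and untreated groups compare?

I want to know what the 10% supernatant contains that the untreated inoculum doesn't, since anything that impairs the cells could lower RNA output without touching a virion.

Ethanol comes to mind first, because 15 minutes may not dry a porous pellet. If each gram retained roughly 0.2–0.5 mL of 70% ethanol, the suspension would contain about 1.5–3.5%. That is far below the roughly 20–30% at which ethanol rapidly inactivates coronaviruses. It could stress cells over two days, but they see it for only an hour before washing.

Next, clinoptilolite exchanges cations, so it could alter calcium, potassium and pH, or release traces of metals. That wouldn't cancel against untreated virus, and it coincides with entry. However, the medium is buffered, its abundant sodium competes for exchange sites, and swapping ions largely preserves osmolarity. I could imagine a modest change in entry, but fresh medium restores normal conditions for nearly all of the replication period.

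Fine particles might outlast the wash by sticking to cells. Yet this mineral is about twice as dense as water, and the spin should clear particles down to a few tenths of a micrometre. With careful pipetting, very little mass remains. To mimic even a tenfold inactivation, these carryovers would have to block most entry or leave the cells substantially impaired long after washing, and I think that unlikely from such a brief exposure.

I therefore expect the 10% and untreated groups to yield about the same RNA at 48 hours, within roughly a PCR cycle, while neutralising serum lowers it clearly. This assumes untreated virus receives the same warm shaking and spin, so that thermal decay cancels. If a drop did appear, adding virus to supernatant from mineral shaken alone would test for carryover.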